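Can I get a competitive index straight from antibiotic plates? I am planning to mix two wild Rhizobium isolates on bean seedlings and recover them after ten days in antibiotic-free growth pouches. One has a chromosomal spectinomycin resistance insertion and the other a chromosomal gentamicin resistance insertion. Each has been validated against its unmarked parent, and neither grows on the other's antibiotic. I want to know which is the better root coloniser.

Yes, you can. Selective plates become misleading when living cells lose the marker during the unselected part of an experiment. That happens in some wild Rhizobium isolates tagged with the plasmid pGM01, even though it carries par genes. With a tag like that, you would check retention in each isolate before calling a decline a competitive defeat.

Both of your markers are in the chromosome, so neither count depends on keeping a plasmid. Your validation also covers the concern that marking changed the strains.

Plate dilutions of the mixed inoculum on each antibiotic to establish the actual starting ratio. At harvest, process each root separately and plate its suspension on both media. Calling the isolates A and B, calculate

competitive index = (A/B on the root) ÷ (A/B in the inoculum).

Take the logarithm for each plant, then calculate the mean and its confidence interval across plants. An interval wholly above zero favours A, and one wholly below zero favours B. Go ahead and use the selective counts as they stand.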